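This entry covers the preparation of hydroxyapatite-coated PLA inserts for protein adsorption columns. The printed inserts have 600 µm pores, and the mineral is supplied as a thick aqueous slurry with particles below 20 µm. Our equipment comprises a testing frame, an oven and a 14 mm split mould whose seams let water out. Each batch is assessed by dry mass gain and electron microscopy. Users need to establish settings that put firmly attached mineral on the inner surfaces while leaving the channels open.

1. Record each insert's dry mass and pore width, because both coating calculations need starting values.
2. Crush a spare and select a force below its yield point to avoid deforming the batch. Nominal pressure is force divided by bore area, which is 154 mm² for this mould.
3. Cover the insert with slurry and **press at 100–200 mm/min in displacement control, without slowing, until the chosen force is reached**. This is the setting to get right. At 1–5 mm/min the frame can reach the same force with little mineral inside, probably because water leaves through the seams and the slurry stiffens before entering. Large pores and wet seams are no assurance of filling.
4. Check the true peak force on a spare before pressing the batch. If it overshoots, reduce the stop trigger first, since slowing gives water longer to escape. Partial dewatering is enough.
5. Leave the powder cake in place, because it supports the struts in the oven.
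6. Heat just above the melting peak found by calorimetry to embed the particles. For a 150 °C peak, start with 155 °C for 45 minutes. Extra time narrows the channels.
7. Cool, sonicate in water for 30 minutes, and dry, so that loose powder and moisture are not counted as coating.
8. Report coating fraction as (final mass − initial mass)/final mass, and thickness as (initial pore width − final pore width)/2. Section an insert and threshold its micrographs for coverage, because weight cannot show where the mineral lies.
9. Before adopting the settings, repeat at several speeds, such as 5, 50, 100 and 200 mm/min, with force and heating fixed. Choose a speed where mass gain has levelled off. The suggested range comes from limited evidence with calcium carbonate, and the drainage explanation is unconfirmed, so hydroxyapatite may behave differently. Whenever coating is sparse, examine speed before altering force or slurry.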